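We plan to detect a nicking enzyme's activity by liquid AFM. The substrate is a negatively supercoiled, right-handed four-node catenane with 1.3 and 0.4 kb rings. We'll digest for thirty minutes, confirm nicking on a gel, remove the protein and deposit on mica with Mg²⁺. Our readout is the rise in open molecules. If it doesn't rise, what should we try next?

Inactive enzyme would be most people's first thought, but your gel will already have tested that.

Look instead at the assumption that releasing strain unfolds something that remains tethered. When two influences bend an object in opposite directions, removing one lets the other act, and if mounting has already concealed the first, its removal may show up only as extra folding.

Your substrate loses most of its plectonemic crossings on this surface, so it starts out looking open. Its negative supercoiling probably holds back a positive loop induced by the right-handed link. After nicking, that loop can form, and a good digest would be scored as a failure.

For these catenanes, expect nicking to increase clustering, so rescore before adding more enzyme. Count the crossing regions and the branches leaving each, and sort molecules into open, taut, bow-tie, clustered and unclassified forms, keeping those you can't trace. Then compare the digest's clustered fraction with those of untreated and fully nicked standards deposited in the same buffer.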